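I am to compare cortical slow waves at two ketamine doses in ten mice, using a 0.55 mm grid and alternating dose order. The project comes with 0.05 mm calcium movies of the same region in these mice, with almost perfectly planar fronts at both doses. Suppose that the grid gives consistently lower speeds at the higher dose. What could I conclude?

I would be comparing groups on a computed value, so I should ask what else could raise it. Any such trait, unevenly shared, can pose as the effect I want.

With travelling waves, the candidate is structure smaller than the electrode spacing. Sparse sampling makes intricate waves seem straighter and faster, probably because their local timing gradients partly cancel. If the lower dose produced more intricate waves, its lead could be spurious, and the grid's own planarity values wouldn't tell me.

But my evidence about shape comes from movies eleven times finer, at these very doses. Both sets of fronts are nearly straight, leaving little to cancel in either.

I'll run the standard pipeline and compare speeds within mice. Given that result, I would conclude that waves cross this region more slowly at the higher dose.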